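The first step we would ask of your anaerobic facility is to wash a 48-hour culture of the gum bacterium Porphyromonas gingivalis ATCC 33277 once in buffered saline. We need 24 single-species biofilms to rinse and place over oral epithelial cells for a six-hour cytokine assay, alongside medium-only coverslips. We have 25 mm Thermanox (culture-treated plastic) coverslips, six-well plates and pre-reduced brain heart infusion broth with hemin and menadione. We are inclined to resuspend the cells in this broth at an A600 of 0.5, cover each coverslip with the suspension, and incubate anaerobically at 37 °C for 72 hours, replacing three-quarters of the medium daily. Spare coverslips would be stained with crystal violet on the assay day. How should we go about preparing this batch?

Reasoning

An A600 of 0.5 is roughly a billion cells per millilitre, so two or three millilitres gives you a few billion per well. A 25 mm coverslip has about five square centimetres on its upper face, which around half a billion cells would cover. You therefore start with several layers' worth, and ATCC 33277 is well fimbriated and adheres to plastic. But will those layers survive your rinse? The arithmetic counts cells that could land, and says nothing about whether they build an anchored film. A surplus could plausibly help or hinder, and no calculation will tell you which.

What has been observed experimentally is that this organism tends to form poorer biofilms on plastic as the starting density rises, and dense suspensions can fail altogether. Starting at 0.01 generally gives a substantial film within three days, even with daily exchanges. The trend is sparsely documented and unquantified. Loose sediment and nutrient exhaustion are only suspected explanations.

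Prepare the batch at a final A600 of 0.01, with your planned incubation and feeding, and rinse once, gently, before transfer. First run a small series at 0.003, 0.01, 0.03, 0.1 and 0.3, comparing retained crystal violet after subtracting a medium-only coverslip. Cloudy wells over bare coverslips would point towards using fewer cells. I am fairly confident in the low inoculum, though I cannot say that 0.5 would certainly fail.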